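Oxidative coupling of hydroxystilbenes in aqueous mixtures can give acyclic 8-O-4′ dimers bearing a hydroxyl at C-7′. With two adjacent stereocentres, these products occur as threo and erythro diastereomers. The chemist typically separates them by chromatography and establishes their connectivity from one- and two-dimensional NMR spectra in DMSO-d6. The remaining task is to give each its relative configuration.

Base the assignment on carbon shifts recorded under identical conditions. Identify C-7′ and C-8′ by HSQC and HMBC, and provisionally call threo the isomer in which both lie about 0.5–1 ppm further downfield. The familiar neolignan coupling rule fails in DMSO because both isomers show a J(7′,8′) slightly above 6 Hz. ROE correlations are equally uninformative, and both failures extend to the 7′-ethers. Check the alcohols in acetone-d6, expecting roughly 7 Hz for threo and just under 6 Hz for erythro. This approach rests on limited evidence, so disagreement leaves the assignment tentative.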